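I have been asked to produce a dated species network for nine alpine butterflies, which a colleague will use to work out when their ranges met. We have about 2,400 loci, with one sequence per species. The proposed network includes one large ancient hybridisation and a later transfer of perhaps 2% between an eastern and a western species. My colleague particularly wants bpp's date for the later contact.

A date for that contact means something only if the contact happened. bpp will estimate a time for an event I put in the model, so I need to test the event first.

My shortcut would be east, west and one relative. But with a single sequence per species, a decisive verdict on a few percent can flip with the species included and the other events modelled. That has been shown for one weak event in Drosophila coding loci, and I have no grounds to think butterflies safe. Agreement from more triplets or summary statistics would not reassure me, since all of those can back an event that the complete analysis rejects.

So this is my order of work. First, I split the loci at random into two sets of 1,200 and freeze the priors. Second, on one set, I fit three species, about five and all nine. The larger sets each get a run with the ancient hybridisation and a run without it, always containing the lineages involved. The nine-species runs are essential, so I will book several days for each.

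Third, I classify the Bayes factors for the small transfer. Over 100 means support, 0.01 or under means rejection, and anything between is inconclusive. Fourth, if they clash or stay inconclusive, I mark the transfer unresolved. Fifth, if they agree, I confirm on the other 1,200 loci.

I know of no comparison between this routine and other checks. It cannot say why runs clash or which to believe, and agreeing runs might share a bias.

If the transfer is unresolved, I will try ancestral branches and an unsampled donor, keeping the recipient's closest relatives, before asking for several phased individuals per species, above all the recipient. Neither is known to fix this. My colleague gets a contact date only if support holds across species sets, models and both halves.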